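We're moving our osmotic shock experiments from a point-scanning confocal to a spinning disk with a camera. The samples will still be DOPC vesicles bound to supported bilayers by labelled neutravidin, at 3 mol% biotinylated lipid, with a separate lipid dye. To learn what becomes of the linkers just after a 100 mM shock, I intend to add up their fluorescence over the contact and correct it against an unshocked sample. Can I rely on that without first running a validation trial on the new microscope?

Yes. The test is simple accounting, and it holds for a camera as it does for a point detector. Linkers that shift within the contact still contribute to the sum, whereas linkers that leave do not. Changing microscopes also leaves the sample's behaviour alone. Expect early blisters to sweep neutravidin aside and appear as dark holes, even where a bleached spot would never refill.

What matters most is that you use the sum. A hole looks equally dark whether its linkers were moved or lost, and mean brightness changes with the area that stays attached.

Record lipid and linker from before the shock, with fixed exposure, steady focus and no saturated pixels. In each frame, subtract the background, including the camera offset, and total the linker signal over the adhered area. Divide by the fraction of starting signal that your unshocked sample retains after the same exposures.

Go straight to your real samples. Look into bond breakage or anchor pull-out if the corrected total drops or the blisters stay fluorescent, and report empty blisters with a steady total as displacement.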